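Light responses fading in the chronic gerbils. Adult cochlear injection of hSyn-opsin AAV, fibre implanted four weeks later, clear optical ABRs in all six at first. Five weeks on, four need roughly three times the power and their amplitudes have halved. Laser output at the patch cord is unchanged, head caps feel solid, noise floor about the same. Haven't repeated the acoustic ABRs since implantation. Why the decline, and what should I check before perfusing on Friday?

My best bet is that less light is reaching the neurons because fibrous tissue or new bone has grown around the tip. The timing fits. A shifted tip or damaged ferrule would look similar, and neither a solid cap nor normal patch cord output excludes them. Next comes spiral ganglion loss from surgery, infection or opsin overexpression. Promoter silencing is less likely this early.

Before Friday, clean the connectors and repeat optical growth curves in all six at matched temperature and anaesthesia, using the two stable animals as your comparison. If extra power restores the original amplitude and latency, that favours light loss, whereas a lower plateau suggests fewer responsive neurons. Repeat the acoustic ABRs too, with the other ear plugged or masked. Preserved responses argue against major neuron loss, but poor ones could just reflect middle ear fluid or implantation damage.

The most useful test is a terminal recording on Friday. Record through the implant, open the bulla and photograph the tip position and any fluid or tissue before disturbing anything. Then stimulate with a fresh, calibrated fibre, before and after clearing the tissue. Recovery points to light delivery. If there is none, try an electrical ABR with a round window electrode. A strong response suggests an opsin problem, and a weak one suggests nerve damage. Measure the output of each recovered implant as well.

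Consider leaving the fibre in one affected ear for fixation and micro-CT if available, since pulling it destroys evidence of its position. Fix and decalcify both cochleae from every animal, then compare scarring, neuron density and the opsin-positive fraction by turn, adding Iba1 for inflammation.

For the next cohort, scarring calls for gentler, shallower insertion and local dexamethasone, and movement calls for anchoring at the bulla. Lower the vector dose if neuron loss extends well beyond the surgical sites without infection. Weekly optical ABRs will help separate sudden mechanical failures from gradual biological ones.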